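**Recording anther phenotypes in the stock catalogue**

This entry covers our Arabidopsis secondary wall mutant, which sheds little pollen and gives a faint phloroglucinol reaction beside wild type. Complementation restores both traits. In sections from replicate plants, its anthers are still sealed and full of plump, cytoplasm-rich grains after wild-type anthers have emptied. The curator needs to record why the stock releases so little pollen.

1. Read the stain alongside the sections. Faint colour can mislead when opening and contents are unknown, because pale anthers may open normally while their pollen aborts. Here, sealed anthers full of plump grains exclude that explanation.
2. Record failed dehiscence as usual. The pollen is visibly trapped, so this description needs no further experiment.
3. Add that the staining suggests altered lignin content or composition, consistent with a wall defect. This wording fits a reagent that mainly detects coniferaldehyde residues.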